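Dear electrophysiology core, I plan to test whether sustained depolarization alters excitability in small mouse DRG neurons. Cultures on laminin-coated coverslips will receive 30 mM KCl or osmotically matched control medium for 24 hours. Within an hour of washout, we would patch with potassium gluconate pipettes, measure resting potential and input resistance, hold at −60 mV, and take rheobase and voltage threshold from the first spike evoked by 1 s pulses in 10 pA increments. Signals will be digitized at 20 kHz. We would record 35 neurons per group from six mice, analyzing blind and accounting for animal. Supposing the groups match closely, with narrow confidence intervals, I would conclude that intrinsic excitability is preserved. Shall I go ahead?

Raising potassium from about 5 to 30 mM shifts its equilibrium potential by roughly 45 mV, so we can expect a substantial depolarization, with osmolarity already controlled. Sampling at 20 kHz gives a point every 50 µs, adequate for comparing thresholds of spikes lasting a few milliseconds. Steps of 10 pA are also reasonable against a rheobase of perhaps 100 to 300 pA. Holding at −60 mV removes differences in resting potential, but we have measured those separately.

Could the effect fade after washout? Potassium clears within minutes, and rapid changes in channel gating may reverse with it. Changes in channel expression built over 24 hours should generally take hours to unwind, so the recording window is reasonable for lasting adaptation.

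The larger mismatch lies within the pulse. We inject current for 1,000 ms, but the first spike often comes within a few tens of milliseconds, and our measurements stop there. That spike draws on a rested pool of channels. Later spikes depend on how many sodium channels recover between firings, how much slow inactivation accumulates, and how calcium-activated and other slow potassium currents build over hundreds of milliseconds. Small DRG neurons rely heavily on Nav1.8 for repeated firing, and its availability can limit a train while barely affecting the first spike's threshold. Two cells could therefore share a rheobase, yet fire, say, two and ten spikes at twice that current. Narrow confidence intervals on the planned measures would not exclude that difference.

I would go ahead with one change: continue the 1 s steps to roughly three times rheobase and compare spike number and timing against current, which adds only a few minutes per cell. I am fairly confident that the present plan risks missing altered repetitive firing. Without those sweeps, a match supports only preserved resting properties and first-spike threshold.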